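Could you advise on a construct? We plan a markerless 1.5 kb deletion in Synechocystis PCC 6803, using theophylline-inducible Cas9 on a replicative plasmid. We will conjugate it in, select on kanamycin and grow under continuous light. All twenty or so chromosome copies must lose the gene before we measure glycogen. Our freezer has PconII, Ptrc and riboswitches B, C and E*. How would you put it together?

Your construct has two opposing requirements: almost no activity while you establish it, and a great deal afterwards. People tend to design for the first, because an empty plate is so conspicuous. But whatever lowers expression overall also lowers the peak, and a peak that is too low can leave a large set of targets partly untouched.

Your targets are those twenty chromosomes. PconII designs edit poorly with all three of your switches, probably because induced Cas9 falls short. You could be left screening wild-type and mixed colonies, and wondering whether the gene is essential.

Get your output from a strong promoter and your restraint from a tight switch. Which switch is tight has to be known from measurement: C gives little output yet leaks, E* gives more than B but also leaks more, and B has the best on-to-off ratio. The evidence covers few loci, but I would use Ptrc with its 5′ UTR and the constant region, followed by B and untagged Cas9. You need no IPTG.

Select without theophylline, then plate on 0.25 mM. Doubling that costs survivors without improving editing. Genotype green colonies after 10–14 days, and restreak mixed ones on inducer. Include PnrsB driving LVA-tagged MazF from the start, and finish on nickel, expecting a quarter to three quarters of colonies to lose the plasmid.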